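# Confirm brightness differences between cell types before calling them expression

When you use immunofluorescence to compare protein levels between cell types, or to sort cells into low and high expressers, two stains can agree on which cells are positive yet disagree on which are bright. In fixed retina from parvalbumin-Cre mice carrying a tdTomato reporter, rabbit and chicken parvalbumin stains label the same ganglion cells, but large cells can be dim with the rabbit stain and bright with the chicken stain. Reading brightness as abundance would make the same cells low or high expressers, depending on the stain.

The difference belongs to the whole staining setup, since dilution, secondary antibody, fluorophore and channel differ along with the primary. One possible explanation is that a primary reports the protein unevenly across cell types. Another is that tdTomato bleeds into the chicken stain's channel and makes the large cells bright. Which stain is closer to the truth is unknown.

Before ranking cell types, co-stain with a second, independent antibody. Use reporter-free tissue, well-separated fluorophores and unsaturated imaging, and swap the fluorophores in a second piece. Measure both stains in the same cells, outlined with an independent marker. For each stain, subtract background and calculate the brightness ratio between the cell types you want to compare.

Matching ratios support reading brightness as expression, though they cannot exclude a bias shared by both stains. A mismatch that follows the fluorophore points to detection. One that follows the antibody points to the staining reagents, so titrate both and stain with each alone to exclude concentration effects and competition.

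If the disagreement persists, don't average the stains or favor the brighter one. Cre reporter brightness cannot settle it, because it marks recombination rather than protein level. Seek an independent measurement, such as an endogenous tag or mass spectrometry of sorted cells.

Don't assume that this parvalbumin mismatch carries over to other antibodies, fixations or tissues, but run the check wherever a conclusion rests on relative brightness. That includes comparisons within one cell type, which are safe only if any staining bias stays constant across cells and conditions. One specific antibody is still enough to locate clearly labeled cells.

If you need only to identify positive cells, use one validated stain. If you want to say that one cell type expresses more, confirm the difference independently. Otherwise, report it as labeling intensity and name the antibody and detection setup.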